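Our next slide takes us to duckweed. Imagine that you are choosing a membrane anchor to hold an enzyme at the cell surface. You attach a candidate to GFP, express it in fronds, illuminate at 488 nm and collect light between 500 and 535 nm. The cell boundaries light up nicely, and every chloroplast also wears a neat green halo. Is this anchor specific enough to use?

You cannot judge until you know what makes the halo. Many of you will argue that chlorophyll is red and fills the organelle, so a green edge must be GFP. But chloroplast autofluorescence can draw that very edge, and you might discard a perfectly good anchor.

Begin with untransformed fronds under identical settings. Then do the decisive test and measure how quickly the green fluorescence decays at the halo, inside the chloroplast and at the labeled cell boundary. GFP usually has a lifetime of two to three nanoseconds, and the background usually decays faster. Let your own cells set those benchmarks. Without lifetime equipment, use spectral unmixing with GFP and unlabeled chloroplast references.

Next, tune your wavelengths to favor GFP and look again. A halo that disappears while the boundary stays bright, or that has the wrong lifetime, counts as background. Only a verified GFP halo deserves follow-up with envelope markers.

This artifact has been documented only narrowly, so your controls must tell you how strong it is in duckweed.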